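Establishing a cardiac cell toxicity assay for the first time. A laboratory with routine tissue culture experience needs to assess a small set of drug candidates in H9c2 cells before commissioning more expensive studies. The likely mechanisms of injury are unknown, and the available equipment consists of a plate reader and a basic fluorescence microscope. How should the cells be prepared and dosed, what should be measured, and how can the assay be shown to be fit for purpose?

Start with a concentration-response screen measuring ATP, LDH release and nuclear counts, which together help separate metabolic effects, death and slowed growth.

1. Bank low-passage, mycoplasma-free cells. Grow them in DMEM with 10% serum and split by 70 to 80% confluence to preserve the myoblasts.
2. Seed about 5,000 per well in 96-well plates, filling edge wells with buffer, and dose the next day.
3. Test eight threefold dilutions from 100 µM, solubility permitting, in triplicate for 24 and 72 hours. Keep DMSO constant, ideally at 0.1%.
4. Sample medium for LDH, then measure ATP by luminescence, or use resazurin if the reader lacks that mode. Count Hoechst-stained nuclei on a parallel plate.
5. Repeat the 24-hour test in glucose-free medium with 10 mM galactose to expose mitochondrial toxicity, which glycolysis can mask. Injury can be slow, so extend negatives to 72 hours if vehicle cells stay healthy. Give each medium its own vehicle control, since galactose changes growth.
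6. Include doxorubicin (0.01 to 10 µM), antimycin A for the galactose comparison, amoxicillin as a negative, lysed cells for maximum LDH, and cell-free compound wells for interference.

Before testing candidates, require Z′ above 0.5, vehicle CVs below 15%, correctly classified controls and IC50s within threefold across three independent runs. Then rank candidates against expected unbound exposure.

H9c2 cells do not beat, so a clean result cannot exclude arrhythmia or impaired contraction. Those need hERG testing and human iPSC-derived cardiomyocytes.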